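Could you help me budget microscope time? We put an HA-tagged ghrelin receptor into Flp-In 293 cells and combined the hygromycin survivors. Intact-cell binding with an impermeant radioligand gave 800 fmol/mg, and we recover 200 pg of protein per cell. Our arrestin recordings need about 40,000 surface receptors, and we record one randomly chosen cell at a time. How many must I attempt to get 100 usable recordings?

Most people would calculate the mean, M = 0.602 × 800 × 200 ≈ 96,000, assume a modest spread and book about 100 attempts. But hygromycin selects only for resistance. Depending on the receptor, a Flp-In pool can span undetectable to very high expression, so your yield is still unknown.

Before booking, stain chilled live cells for HA and run flow cytometry, with parental cells setting the detection threshold. Subtract background, scale the intensities to average 96,000 and find the fraction q above 40,000. Expect to need 100/q attempts.

Until then, budget a range. Try negative fractions f of 0, 0.25 and 0.5, with expresser coefficients of variation c from 0.35 to 1.5. Make expressers lognormal, with σ² = ln(1 + c²) and μ = ln[M/(1 − f)] − σ²/2. The narrowest case needs about 100 attempts and the broadest about 245. These are stress tests, but that gap justifies staining first.

Sorting the brightest tenth may improve your yield. Remeasure both binding and distribution if you do.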